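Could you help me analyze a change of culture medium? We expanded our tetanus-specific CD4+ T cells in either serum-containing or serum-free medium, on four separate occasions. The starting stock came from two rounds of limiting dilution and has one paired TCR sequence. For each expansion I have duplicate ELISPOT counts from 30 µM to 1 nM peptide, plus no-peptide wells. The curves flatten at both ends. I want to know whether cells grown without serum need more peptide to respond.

Your stock has one paired TCR sequence after limiting dilution, so you are comparing the same clone in two media. That makes EC50 a suitable readout. In a mixed line, rare high-avidity clones can sustain a response at very low doses without much effect on the midpoint, and finding them takes a deeper titration and an endpoint comparison. You have no such mixture, so use the standard analysis.

First, subtract each culture's no-peptide mean and fit a sigmoid against log concentration. Allow separate plateaus, because the medium may alter how many cells secrete. Check the fits against the plotted counts.

Next, subtract the serum-containing log10 EC50 from the serum-free value for each occasion. These four paired differences are your replicates. Calculate their mean and its 95% confidence interval, which is the mean plus or minus 3.18 standard errors.

Finally, take antilogs to obtain the fold change. An interval wholly above one supports a greater peptide requirement without serum. Your existing dose range is sufficient for this calculation.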